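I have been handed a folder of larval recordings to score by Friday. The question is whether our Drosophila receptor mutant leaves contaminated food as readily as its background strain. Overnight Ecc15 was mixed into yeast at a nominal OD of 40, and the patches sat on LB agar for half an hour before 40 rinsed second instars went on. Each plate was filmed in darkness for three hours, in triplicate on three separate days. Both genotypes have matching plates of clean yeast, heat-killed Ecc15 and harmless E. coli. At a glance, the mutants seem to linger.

Before I attribute lingering to the animals, I should ask whether they had anything to avoid. That becomes doubtful when an overnight culture is presented on plain agar or agarose. Stationary-phase Ecc15 apparently needs fresh nutrients to make its cues, and yeast paste is not enough, so even normal larvae stay put on those surfaces.

These patches spent half an hour on LB, which is a condition that supports rapid escape. The concern does not apply, and I can score the recordings as they stand.

1. I will have the filenames coded so that I cannot tell genotype or treatment while counting.
2. I will fix one rule for being off the food, namely that no part of the body touches the patch, and use it throughout.
3. I will count larvae off the food every 15 minutes and divide by the number placed on that plate. My main endpoint will be 2.5 hours, chosen before decoding.
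4. I will read the existing controls. Both genotypes should stay on clean yeast, killed bacteria and E. coli, while most background larvae should have left live Ecc15 by the endpoint.
5. I will average the triplicates within each day, plot the time courses and compare genotypes with day as a block. Larvae sharing a plate are not independent replicates.
6. I will check crawling in the footage, since a sluggish animal could linger even if it detected the bacteria perfectly well.

If the controls behave and the mutants move normally but leave less often, I will report reduced avoidance at this dose over this period, with the size of the difference and its uncertainty. If the curves overlap, I will report no detectable difference. Either way, the files I have can answer the question, so I will start on them today.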